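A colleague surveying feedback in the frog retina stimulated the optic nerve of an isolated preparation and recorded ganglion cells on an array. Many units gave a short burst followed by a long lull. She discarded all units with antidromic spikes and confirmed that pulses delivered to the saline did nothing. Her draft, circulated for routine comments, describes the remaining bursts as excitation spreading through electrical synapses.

Both checks could come out this way if nerve stimulation simply made the cells briefly more excitable. She should record the same units in 100 µM meclofenamic acid and assess burst and lull separately. Losing the lull would show that the gap-junction blocker acted. A surviving burst would make coupling alone unlikely and altered intrinsic excitability plausible, though unproven. That expectation rests on limited salamander work, so frog needs its own test. Until then, the draft should say only that the bursts depend on stimulating the nerve.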